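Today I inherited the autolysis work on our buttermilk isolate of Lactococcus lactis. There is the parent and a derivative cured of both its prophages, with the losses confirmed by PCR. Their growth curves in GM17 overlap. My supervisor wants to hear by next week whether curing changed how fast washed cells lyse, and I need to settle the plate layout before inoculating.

The standard choice is Triton X-100 at 30 °C, but detergent can hide a membrane-dependent difference, and omitting it at that temperature may leave too little lysis to compare. I need plain buffer at 37 °C at the centre of my layout. Each of three independent cultures per strain goes into both temperatures, with and without 0.05% Triton. I will read OD600 every quarter hour and compare the strains' blank-corrected percentage declines condition by condition. Matching curves in detergent will not be enough for me to report that curing changed nothing.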